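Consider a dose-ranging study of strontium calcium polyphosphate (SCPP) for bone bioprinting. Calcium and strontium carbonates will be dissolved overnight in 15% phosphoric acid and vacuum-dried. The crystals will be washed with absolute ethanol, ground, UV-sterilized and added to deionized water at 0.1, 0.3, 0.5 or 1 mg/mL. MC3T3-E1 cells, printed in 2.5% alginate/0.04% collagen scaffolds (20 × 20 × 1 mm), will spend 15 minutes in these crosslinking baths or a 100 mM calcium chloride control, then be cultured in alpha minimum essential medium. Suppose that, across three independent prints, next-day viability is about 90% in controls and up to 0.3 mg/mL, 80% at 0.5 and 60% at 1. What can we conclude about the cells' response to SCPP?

Your viability score reflects everything the cells experienced in the bath, so the first question is what the powder contains. Dissolving these carbonates in phosphoric acid and drying gives mainly calcium and strontium dihydrogen orthophosphates. Making polyphosphate chains requires condensation at several hundred degrees, and you describe no such step. As written, the product is unlikely to be SCPP.

That also makes acidity a serious competitor. Ethanol can remove much of the free phosphoric acid, but the dihydrogen salts are themselves acidic, and deionized water provides no buffering. At 1 mg/mL you have roughly 4 mM salt, plausibly at pH 3–5 depending on residual acid and hydrolysis. The acid load rises with dose, and 15 minutes is enough to penetrate much of a 1 mm scaffold. Buffering within the ink could absorb the low doses and be overwhelmed by the high ones. You could therefore see 90%, 80% and 60% viability with no polyphosphate present, and the calcium chloride control would not reveal why.

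The baths are also very hypotonic and supply only about 0.4–4 mM divalent ions, against 100 mM in the control. Osmotic injury and weak gelation should both be worst at the lowest dose, so they explain the downward trend poorly. However, weak gels can shed cells, making survival among those retained look reassuring.

You can conclude only that these baths reduce next-day viability at 0.5 mg/mL and above, most likely through acidity. This does not establish SCPP toxicity or a safe SCPP dose of 0.3 mg/mL. Measure bath pH with a scaffold present, then compare neutralized baths with powder-free baths matched for acidity. To test SCPP itself, calcine the precursor, confirm chains by phosphorus-31 NMR or infrared spectroscopy, and repeat the series in isotonic HEPES-buffered saline at pH 7.4, with identical calcium chloride crosslinking in every group.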